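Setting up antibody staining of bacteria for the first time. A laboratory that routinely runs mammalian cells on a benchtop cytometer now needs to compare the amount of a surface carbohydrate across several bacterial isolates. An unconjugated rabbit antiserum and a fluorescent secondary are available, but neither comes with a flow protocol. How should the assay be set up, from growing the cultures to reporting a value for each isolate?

I would use indirect staining in a 96-well plate and report background-subtracted median fluorescence relative to a reference isolate. First, titrate the serum from 1:100 to 1:6,400 on a known positive and a negative, ideally a biosynthesis mutant. Choose a dilution near saturation that leaves the negative dim.

- Grow three independent cultures per isolate in the same medium to the same growth phase, since both affect surface carbohydrate.
- Wash once in filtered PBS with 1% BSA, spinning at about 4,000 g for 5 minutes. Resuspend gently, because loosely attached polysaccharide washes off.
- Block about two million cells per well in that buffer for 15 minutes, then stain in 50 µL of heat-inactivated, diluted antiserum for 45 minutes on ice.
- Wash twice, add secondary at about 2 to 5 µg/mL for 30 minutes in the dark, and wash twice more.
- Fix in 2% formaldehyde for 20 minutes, confirming that this kills your organism. Wash and add a DNA dye spectrally separate from the secondary.

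Include unstained, secondary-only and preimmune or normal rabbit serum controls for each isolate. Organisms with protein A or G need additional blocking because they bind IgG directly.

The main change from mammalian work is detection. Use logarithmic scatter and fluorescence, trigger on side scatter or the DNA dye, and set the threshold by comparing filtered buffer with bacteria. Run slowly and collect 20,000 DNA-positive events at fixed settings. A twofold dilution should halve the event rate without changing the median, confirming that particles are passing individually.

Subtract each isolate's control serum median, divide by the corrected reference from that run, and report the mean and standard deviation across cultures. For split populations, give the percentage positive and their median. Check for chains and clumps by microscopy, since they inflate the signal.

Binding reflects amount only when isolates share the same carbohydrate structure, so use a chemical assay across serotypes. If a loose capsule with free amino groups stains weakly or erratically, try fixing overnight in PBS with 0.5% formalin before any washes, which may crosslink it in place. Compare with live cells, including your negative strain. An inhibition ELISA is better if much of the material is shed.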